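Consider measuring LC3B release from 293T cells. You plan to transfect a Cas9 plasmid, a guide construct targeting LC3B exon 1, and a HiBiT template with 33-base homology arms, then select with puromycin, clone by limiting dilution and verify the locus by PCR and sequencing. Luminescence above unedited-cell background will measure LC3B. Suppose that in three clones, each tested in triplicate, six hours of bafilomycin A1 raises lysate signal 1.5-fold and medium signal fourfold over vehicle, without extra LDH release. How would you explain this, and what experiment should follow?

Follow a newly made LC3B molecule in your cells. It carries HiBiT at its N terminus, so it keeps the tag when ATG4 trims its other end and it is attached to an autophagic membrane. If it sits inside the autophagosome, it normally reaches a lysosome and is destroyed within tens of minutes. During the first hour or so of bafilomycin, those compartments lose their acidity. Over the remaining hours, the molecule survives in accumulating autophagosomes and endosomal hybrids, some of which discharge their contents at the cell surface.

Could the light instead come from HiBiT inserted into another gene? Sequencing the intended locus does not exclude that, but a stray insertion would have to be expressed, in frame and abundant enough to rival LC3B. Its product would also have to respond to bafilomycin in all three clones. Provided they arose independently, that is very unlikely.

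The cell itself is stressed at six hours but should still be intact, as your unchanged LDH indicates. Because 293T cells detach easily, collect the medium gently and spin it promptly, before detergent can release LC3B from any floaters. Ordinary handling would affect vehicle wells too, so it is a poor explanation for a reproducible fourfold difference. A constant leak from the larger cellular pool would give only about 1.5-fold, whereas release relative to cell content has risen about 2.7-fold.

Your likeliest explanation is that blocking lysosomal degradation both accumulates LC3B and redirects some of it into secretion. Next, clear the medium, pellet it at 100,000 g, and test protease protection with and without detergent, stopping the protease before adding LgBiT. Blot the fractions for LC3B and CD63 to confirm identity and vesicle recovery. Then deplete ATG7 and RAB27A separately. If release depends on LC3B lipidation and endosomal exocytosis, each should blunt the rise in the medium.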